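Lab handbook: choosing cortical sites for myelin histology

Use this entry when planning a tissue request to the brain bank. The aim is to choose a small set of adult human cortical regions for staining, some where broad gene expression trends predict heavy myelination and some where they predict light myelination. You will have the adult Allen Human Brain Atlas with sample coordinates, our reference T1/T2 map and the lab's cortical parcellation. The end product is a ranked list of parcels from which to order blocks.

The ranking comes from a regression on expression gradients, so a poorer set of gradients means a poorer basis for spending tissue. Step 1 is the easiest to get wrong.

1. Load samples from every structure, including subcortex, brainstem and cerebellum. It may seem cleaner to start with cortex when only cortical blocks will be ordered. In this atlas, however, gradients estimated from cortex alone capture less of the T1/T2 pattern than gradients estimated from the full brain.

2. Run partial least squares (PLS) with three components, entering gene expression as the predictors and the three spatial coordinates as the responses. This finds gene combinations that covary with position. Leave T1/T2 out for now, because it belongs in the later regression.

3. Calculate all samples' expression scores on the three components, and save the gene weights. Those weights depend on which samples were present, which is why an early filter changes the gradients even within cortex.

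4. Filter the scores to cortical samples. Doing so is harmless now, because the weights are already fixed. Do not rerun PLS on the subset, as that would undo step 1.

5. Interpolate the scores onto the cortical surface, so that scattered tissue samples can be compared with a continuous imaging map.

6. Average the three score maps and T1/T2 within the lab's parcels. Predictors and target must describe the same pieces of cortex.

7. Regress T1/T2 on the three gradients at once, since myelination need not follow any single one. Record the variance explained and each parcel's fitted value.

8. Sort the parcels by fitted value, which is the myelination estimate predicted by the expression trends.

If you adapt this entry for infant tissue or another species, the whole-brain advantage is not established there, so fit both ways with the same processing and component count and compare the variance explained. For adult requests based on the Allen atlas, order blocks from the two ends of the list produced above.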